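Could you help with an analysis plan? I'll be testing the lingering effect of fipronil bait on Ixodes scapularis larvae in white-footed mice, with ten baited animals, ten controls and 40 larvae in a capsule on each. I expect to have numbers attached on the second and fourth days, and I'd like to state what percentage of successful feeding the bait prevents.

Add a collection of replete larvae. The drop between your two attachment counts misses a greater share of successful feeders on baited mice, so partial protection looks better than it is and can even look total.

Cage the animals individually above separate water moats. Pick out replete larvae morning and evening through day 4, continuing until no live larvae are feeding. Let C be the mean recovered per control and T the mean per baited mouse. State the percentage prevented as 100 × (C − T) / C.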